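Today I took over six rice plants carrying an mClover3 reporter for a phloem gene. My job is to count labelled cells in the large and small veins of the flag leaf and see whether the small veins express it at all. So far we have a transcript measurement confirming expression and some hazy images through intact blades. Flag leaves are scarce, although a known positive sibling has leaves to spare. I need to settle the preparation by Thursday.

Fluorescence in a cleared rice blade depends on whether that particular protein was fixed well enough to survive clearing. A quick fix could therefore make my small veins look empty, probably erasing the faintest cells first. With tdTomato, mKOκ or mTurquoise2 I could stop at 1.5 hours, and with mNeonGreen I would stay with live tissue, since even overnight fixation is inadequate. Having mClover3 means I must both scrape and fix for three hours.

I will draw a razor over the wet adaxial side two or three times, then cut 5 mm lengths into fresh 4% formaldehyde containing 0.1% Silwet L-77. They will spend all three hours under vacuum at room temperature, with five initial release cycles and another every 15 minutes, even if they sink early. After two one-minute rinses in phosphate-buffered saline, they get up to four weeks rocking in ClearSee, changed every two days.

These timings have only qualitative support, so the sibling goes first. I will compare its live scraped, newly fixed and cleared pieces at the same depth and settings, and check that the razor spared the veins. Wild type will tell me only about background.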